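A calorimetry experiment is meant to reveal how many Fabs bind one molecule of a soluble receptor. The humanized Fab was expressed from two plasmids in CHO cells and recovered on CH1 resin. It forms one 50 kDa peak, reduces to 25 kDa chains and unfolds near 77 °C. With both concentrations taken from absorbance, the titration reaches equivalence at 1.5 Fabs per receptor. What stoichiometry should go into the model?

Absorbance counts all protein, whereas binding heat comes only from active molecules. Some humanized Fd (VH-CH1) chains evade BiP and are secreted as disulfide-linked homodimers, which are not expected to bind antigen. They share Fab's resin binding, size and stability, so the existing checks count both together.

First identify the species by non-reduced intact LC-MS. Calculate Fd–light, Fd–Fd and light–light masses from the chains, including modifications and removing 2 Da per disulfide.

If only Fab and Fd dimer appear, let d be the dimer's mole fraction. Each Fab contributes one chain of each kind, while each dimer contributes two Fd chains. Per molecule, light chain therefore averages 1−d and Fd averages (1−d)+2d = 1+d. Their ratio is R = (1+d)/(1−d), which rearranges to

d = (R−1)/(R+1).

Measure R from resolved, reduced chains with calibrated molar responses, then multiply the apparent stoichiometry by 1−d. If R were 2, d would be one third and 1.5 would become 1.0, assuming fully active receptor. Leave the stoichiometry unassigned until pairing is measured.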